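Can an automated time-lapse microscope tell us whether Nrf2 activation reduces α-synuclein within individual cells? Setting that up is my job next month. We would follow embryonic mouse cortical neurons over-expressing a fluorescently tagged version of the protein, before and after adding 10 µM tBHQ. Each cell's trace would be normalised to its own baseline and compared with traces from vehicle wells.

The pairing of tBHQ with cortical neurons catches my eye. At this concentration it doesn't detectably decrease their α-synuclein, even once trichostatin A has relieved their Nrf2 repression, so flat traces couldn't rule Nrf2 out. CDDO-TFEA succeeds after that same priming.

I'll image through 8 hours of trichostatin A at 1 µM, then 24 hours of CDDO-TFEA at 250 nM, scoring deaths as well as fluorescence. Astrocyte-free sister wells will provide Nrf2 mRNA to confirm de-repression, Nrf2 targets for activation and Jun for stress. I'm booking the microscope for that sequence.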